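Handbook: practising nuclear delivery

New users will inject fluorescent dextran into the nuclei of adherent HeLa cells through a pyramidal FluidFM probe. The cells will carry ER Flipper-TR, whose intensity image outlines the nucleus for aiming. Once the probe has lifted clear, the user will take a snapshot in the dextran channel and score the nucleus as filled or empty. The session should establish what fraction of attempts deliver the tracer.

1. Mount the usual pyramid. Pulling this shape out of a HeLa nucleus after injection raises ER Flipper-TR lifetime, which matters when later frames are read as mechanical recovery. Here the stain only guides aiming, and the score depends on neither lifetime nor relaxation.
2. Take a dextran-channel picture before contact, so that background fluorescence is not counted as delivery.
3. Approach at 1 µm/s to a 150 nN setpoint and inject during a 3 min hold. These settings work for HeLa nuclei.
4. Retract and take the scoring picture with unchanged exposure, so that the two images can be compared directly.
5. Count a nucleus as filled when it shows tracer above its own background. Signal confined to the cytoplasm counts as a miss, since the nucleus is the target.
6. Divide filled nuclei by total attempts and record that fraction. A sharpened cylinder would deform the nucleus more in order to avoid an effect that this exercise never measures, so stay with the pyramid throughout.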